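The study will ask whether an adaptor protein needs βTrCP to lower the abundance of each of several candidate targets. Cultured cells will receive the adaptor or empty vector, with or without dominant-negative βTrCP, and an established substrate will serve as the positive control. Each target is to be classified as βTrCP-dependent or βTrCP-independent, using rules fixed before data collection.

Every call of independence in this design would rest on one construct failing to rescue. With Vpu, that construct can rescue a control while missing a real requirement, possibly through side effects on the assay. Other adaptors might behave likewise, so unrescued targets will be analysed further.

The adaptor's effect will be the ratio of target abundance with adaptor to that without. We will measure it under MLN4924 (1 μM, 24 hours) and, separately, dominant-negative Cullin1 (100 ng per 35 mm dish), against vehicle and empty vector. If both rescue the established substrate and neither rescues the target, SCF ligases will receive lower priority.

Neither treatment identifies an F-box protein, so the remaining targets will be tested in βTrCP1/2 double knockouts with all alleles sequenced. Each paralog will be restored individually, in case they differ in function. A small residual effect will not count as proof of a second pathway, since βTrCP2 can persist.

We will classify a target as dependent when its ratio approaches one in the knockout and falls again with either paralog, whatever dominant-negative βTrCP shows.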